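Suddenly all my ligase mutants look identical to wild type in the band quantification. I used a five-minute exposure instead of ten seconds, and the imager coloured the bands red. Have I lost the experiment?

Almost certainly not. Red usually marks saturated pixels, and a thirtyfold longer exposure has probably pushed every band to the detector's ceiling, so they all give similar numbers. Adjusting the contrast won't rescue that image, but you only need a shorter exposure.

1. Look for a ten-second image of this experiment, including any automatically saved frames. If it has no saturated pixels, quantify the raw file.

2. Otherwise, reimage now with a series from about 1 to 30 seconds, and use the longest exposure with no red in any band you need, including the loading control.

3. If it's a chemiluminescent blot that has faded, rinse it in TBST and add fresh substrate. A membrane kept wet at 4 °C usually works for several days, and you can reprobe it if necessary. A fluorescent gel can simply be rescanned, and a radioactive one re-exposed.

4. If even the shortest exposure saturates, or the gel or membrane is gone, rerun leftover samples with less loaded. Include a twofold dilution series of wild type to confirm that the signal is linear.

Should the mutants still match wild type in an unsaturated image, check whether the reaction ran to completion, and try earlier time points or less enzyme.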